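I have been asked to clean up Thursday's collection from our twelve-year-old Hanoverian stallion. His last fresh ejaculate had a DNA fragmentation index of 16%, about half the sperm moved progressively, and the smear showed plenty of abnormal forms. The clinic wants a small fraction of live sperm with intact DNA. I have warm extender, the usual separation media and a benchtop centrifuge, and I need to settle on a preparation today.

The target is intact DNA, and that rules out simply banding his sperm on 40% iodixanol. Dead and fragmented sperm float on 40% too, so I would collect them with the good ones. The dividing density is about 30% (1.163 g/ml).

I will mix extended semen 1:1 with 60% stock to reach 30%, then layer 2 ml each of 40%, this mixture and 20%, from the bottom up. After 20 minutes at 1,000 × g at room temperature, I will take the 20%/30% interface and leave the damaged band on the cushion.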